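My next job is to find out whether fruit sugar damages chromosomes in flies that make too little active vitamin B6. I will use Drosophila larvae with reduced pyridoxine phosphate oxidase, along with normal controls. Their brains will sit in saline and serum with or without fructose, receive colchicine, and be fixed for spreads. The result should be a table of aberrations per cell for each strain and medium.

Counts like these come from cells held in mitosis after colchicine removes their spindles. It is easy to assume that one dose does this equally in every dish, but sugar combined with low pyridoxal phosphate (PLP) can upset that. In brains of the pyridoxal kinase mutant dPdxk¹ kept in 1% glucose, about two fifths of mitotic cells retain spindles, and some reach anaphase. I have a different enzyme defect and a different sugar, so whether it happens in my brains is an open question.

First, I will incubate both strains, with and without fructose, in 2 mL of 0.7% NaCl with 10% fetal bovine serum for four hours at 25°C. Colchicine goes in at 10 µM for the last 90 minutes, and then I fix.

Second, I will search the spreads for anaphases and immunostain parallel brains for tubulin. For each of the four groups, I will divide the number of mitotic cells with spindles by all mitotic cells examined. This is the step that tells me whether anything needs changing.

Third, if spindles remain, I will repeat with 1.7 mM tyrosine (0.31 mg/mL) present from the start in every group. It cuts resistance by about half in the kinase mutant, but I need another tubulin stain to see whether it works in mine. I cannot rely on stronger or longer colchicine treatment instead.

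Fourth, I will score aberrations with and without tyrosine. It makes no detectable difference to breakage in the glucose-treated kinase mutant, though the evidence is limited, and it has not been shown to make counts more accurate.

PLP will go only into a separate rescue control. At 1 mM it halves resistance in the kinase mutant too, but it strongly suppresses sugar-induced breakage.

With no surviving spindles, I change nothing. With survivors, I keep tyrosine if it improves the arrest and breakage stays similar.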